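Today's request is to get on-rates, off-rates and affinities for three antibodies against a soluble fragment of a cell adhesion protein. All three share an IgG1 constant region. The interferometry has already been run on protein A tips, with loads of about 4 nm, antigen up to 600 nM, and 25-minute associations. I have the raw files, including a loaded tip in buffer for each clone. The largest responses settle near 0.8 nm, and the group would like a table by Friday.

The size of the load catches my attention. Losing just 5% of it would remove 0.2 nm, a quarter of my best response. Would the buffer tips account for that? They would only if bound and free antibody departed equally fast, and for some antibodies antigen speeds departure from protein A. Those settled responses could therefore be binding masked by shedding, with amplitudes too small and observed rates probably too high. Rescaling by the reference's remaining fraction would miss it too.

The evidence for this is limited and the mechanism unproven, but a shared constant region doesn't guarantee shared behavior. Each clone gets its own check.

1. I'll load tips to equal levels for 600 nM antigen, an unrelated protein, and buffer, and add an unrelated antibody in 600 nM antigen.
2. I'll keep recording long after the curves settle, for as much as two hours. Stopping at 25 minutes again could hide the downturn.
3. I'll compare unsubtracted slopes. If only the matching antigen makes the trace fall faster than buffer, I'll call it release. Sinking beneath the buffer trace would strengthen the case, but isn't required.
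4. I'll take any affected clone's constants from covalent coupling on amine-reactive tips. Brief associations with little antigen would lessen the distortion, but might not equilibrate.
5. For the remaining clones, normal subtraction is reasonable, though I'll confirm that shapes and constants match on covalent tips before tabulating them.

Should anyone need the distorted curves modeled, I can approximate the subtracted signal as S(t) = α[Rm − L(1 − exp(−kloss·t)) + D(t)], where α = 1 − exp(−(kon·C + koff)t). Here Rm is the amplitude without loss, L is my load, kloss is the rate at which complexes leave, D is the buffer tip's decline, and C is antigen concentration. I'd hold koff at its covalent value. Because the answer shifts with the starting guesses, I'd use it only comparatively and leave it out of Friday's table.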